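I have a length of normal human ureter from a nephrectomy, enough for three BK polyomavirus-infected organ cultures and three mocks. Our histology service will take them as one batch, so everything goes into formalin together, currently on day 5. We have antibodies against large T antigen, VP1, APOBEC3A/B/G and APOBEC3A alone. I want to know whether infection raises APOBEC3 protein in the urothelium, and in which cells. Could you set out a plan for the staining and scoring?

The usual approach is to fix within a week, or once viral proteins appear, but that schedule comes from dividing cells and will probably give you a false negative. In quiescent urothelium, detectable APOBEC3 accompanies the late, cytopathic stage, when infected cells are pushed out of the surface. Even at day 14, large T antigen and VP1 can be widespread with almost no APOBEC3. Changing your date matters more than anything else below.

1. Fix all six pieces at about day 21. You want active extrusion within an otherwise intact epithelium. Plenty of infected cells should remain despite shedding.
2. Check the stage before interpreting APOBEC3. Look for nuclear inclusions, dissolving nuclei and VP1-positive cells leaving the apical surface.
3. Cut several levels from each block, since one section can miss a focal response.
4. Co-label APOBEC3 with large T antigen or VP1, and include a positive staining control.
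5. Score infected cells, their virus-negative neighbours and distant cells separately against the mocks. Expect most APOBEC3 in the neighbours of cells being extruded.
6. Compare your two APOBEC3 antibodies. Signal with only the A/B/G antibody suggests APOBEC3B, although it does not prove it.

If you find viral proteins without extrusion or APOBEC3, the harvest was probably premature, so fix the next donor later, provided the mocks stay healthy. If the epithelium is largely destroyed, fix earlier. Believe a negative only when late-stage foci are present and the positive control has worked.

Day 21 is a working point based on limited, qualitative evidence. Donor, dose and strain may shift it, which is why you check the stage on your own sections. If a future specimen allows two harvests, add day 14 for comparison. When you write this up, remember that staining demonstrates neither mutagenesis nor that antigen-negative cells are uninfected.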